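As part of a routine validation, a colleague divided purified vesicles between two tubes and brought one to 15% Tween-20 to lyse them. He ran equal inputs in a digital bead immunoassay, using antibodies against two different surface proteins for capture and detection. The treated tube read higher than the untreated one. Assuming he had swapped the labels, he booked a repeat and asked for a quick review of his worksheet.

The labels may well be correct. This assay responds to any object bearing both proteins, and Tween-20 probably breaks vesicles into a larger number of such objects. A rise of two- to threefold is plausible at that concentration, so repeating the treatment is unlikely to supply a negative control.

The repeat should use prolonged sonication alone. He should take fresh, matched aliquots without detergent, keep them chilled, and expect to need roughly 20 minutes. Sampling at 0, 5, 10, 20 and 30 minutes will show what his equipment requires. With equal inputs and a blank, he can express average enzymes per bead as (treated − blank)/(untreated − blank) and select the first time at which the curve flattens near zero. Where possible, an assay for each protein alone should confirm that the loss is not epitope damage.

These effects have not been established for every antibody pair or vesicle source. To see whether Tween-20 also alters his assay chemistry, he can compare blanks and recombinant protein curves with and without it.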